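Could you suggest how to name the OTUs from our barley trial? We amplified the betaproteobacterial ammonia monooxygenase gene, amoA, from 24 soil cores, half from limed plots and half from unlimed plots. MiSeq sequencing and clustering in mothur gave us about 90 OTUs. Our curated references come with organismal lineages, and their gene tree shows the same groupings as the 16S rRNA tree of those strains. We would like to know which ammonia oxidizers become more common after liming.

Use the ordinary organismal lineages you already have.

Functional genes need special handling when their history conflicts with taxonomy, as happens with nrfA. Similar sequences then carry names from different phyla, the classifier's votes scatter, and many OTUs stop at Bacteria. The remedy in that case is to prefix every rank with the gene clade. Your gene tree matches the 16S tree, however, so similar sequences already carry related names, and prefixes would add little.

1. Check that the references cover your amplified region and that their lineages use consistent ranks.
2. Run mothur's classify.seqs on the OTU representatives with the standard taxonomy file. A bootstrap cutoff of 80 is conventional, and you can check it by classifying references held out of training.
3. Report each OTU at its deepest supported rank.
4. Sum the counts by taxon within each core, and compare limed with unlimed soil, using plots as replicates and correcting for multiple tests.

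If an abundant OTU lacks a genus, place it on your reference tree to see whether it simply has no close cultured relative.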